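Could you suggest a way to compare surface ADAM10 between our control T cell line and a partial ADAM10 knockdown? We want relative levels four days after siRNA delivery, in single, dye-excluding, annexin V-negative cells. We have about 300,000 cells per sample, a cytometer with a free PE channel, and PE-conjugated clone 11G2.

Reading quantity through one epitope always makes me ask whether it is more hidden in one group, since that group would look falsely depleted. With 11G2, this matters in apoptotic T cells, which become almost unstainable despite increased ADAM10-dependent shedding. Exposed phosphatidylserine probably pulls the epitope toward the membrane, so the clone alone can't compare them with live cells.

That requires the lipid to be on the outside of the cells being measured. Both your populations are annexin V-negative, so such cells are already excluded, and ordinary flow staining suits the job.

Stain cold, unfixed cells with a saturating amount of 11G2, keeping calcium in the buffer for your annexin gate. Acquire both samples at identical settings, subtract background, and divide the knockdown's median fluorescence by the control's.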